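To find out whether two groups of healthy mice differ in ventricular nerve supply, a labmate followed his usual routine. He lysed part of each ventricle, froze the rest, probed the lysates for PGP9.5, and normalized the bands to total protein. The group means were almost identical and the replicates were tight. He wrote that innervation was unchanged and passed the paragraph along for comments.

Similar bands could conceal substantial nerve loss. Even in uninjured mouse hearts, most PGP9.5, also called UCHL1, belongs to cardiomyocytes, which are also responsible for its increase after infarction. If nerves provide a quarter of the signal, losing half of them dims the band by only an eighth. No normalization fixes that. The proportion is not firmly established, though denervated or cell-specific knockout tissue would let him check it.

He should relabel the blot as total myocardial UCHL1, then cryosection and post-fix a frozen piece to see whether fibers are preserved. If so, he should stain anatomically matched sections for PGP9.5, troponin T and tyrosine hydroxylase. The essential move is to measure only fiber-shaped profiles outside myocytes, with thresholds set against muscle staining in each group. Fiber area divided by myocardial area, averaged per heart and scaled to the control mean, gives relative density.

Before writing "unchanged," he should inspect the masks for stray myocytes, check that tyrosine hydroxylase tells the same story, and report myocyte size, since larger cells spread fibers apart.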